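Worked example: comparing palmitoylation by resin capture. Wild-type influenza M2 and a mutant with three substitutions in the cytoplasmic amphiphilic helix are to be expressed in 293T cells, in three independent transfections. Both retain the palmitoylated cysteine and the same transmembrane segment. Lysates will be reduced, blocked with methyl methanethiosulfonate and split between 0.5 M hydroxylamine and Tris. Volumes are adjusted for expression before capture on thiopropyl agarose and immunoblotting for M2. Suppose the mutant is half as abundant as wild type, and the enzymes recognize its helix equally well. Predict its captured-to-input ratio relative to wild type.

The captured-to-input ratio reports the fraction of M2 that is palmitoylated, multiplied by its recovery. Lower abundance cancels, so a difference requires altered acylation or a handling step that treats the two proteins unequally.

The first concern is unintended chemistry. Reduction opens the ectodomain disulfides, but a thiol reductant can also strip palmitate, and leftover reductant can undo the methyl methanethiosulfonate block or consume the resin's reactive disulfides. Mild TCEP treatment and removal of both reductant and blocker limit these effects. Hydroxylamine can also cleave Asn-Gly bonds, but does so slowly at neutral pH and room temperature. Since both proteins share the relevant cysteines and ectodomain, any such losses should largely cancel.

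The second is the volume adjustment. Matching M2 requires twice as much mutant lysate, bringing twice the competing acylated protein and more buffer. This would lower recovery if the resin were near saturation or the hydroxylamine substantially diluted. However, thiopropyl agarose typically offers micromoles of reactive groups per millilitre, roughly a hundredfold or more above the demand from an ordinary blocked lysate, and 0.5 M hydroxylamine is in vast excess.

The third is that the altered helix could change adsorption to tubes, agarose or blotting membrane, or its detection by antibody. Denaturing detergent suppresses sticking, the shared transmembrane segment supplies most of the hydrophobicity, and capture is covalent. Transfer and antibody differences affect both input and eluate, so they divide out. Tris does not appreciably cleave thioesters under these conditions, making that arm a fair measure of background binding.

None of these effects is likely to distort the comparison appreciably. With equal enzyme recognition, the mutant's captured-to-input ratio should be about the same as wild type, a relative value near 1.0 rather than 0.5, using the adjusted inputs and subtracting the Tris signal.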